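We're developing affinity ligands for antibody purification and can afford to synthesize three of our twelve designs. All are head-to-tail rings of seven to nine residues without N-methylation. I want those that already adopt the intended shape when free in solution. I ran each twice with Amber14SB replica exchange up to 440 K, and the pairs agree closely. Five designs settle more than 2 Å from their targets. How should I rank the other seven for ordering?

Keep all twelve for now. In these rings, leaving a conformation can take a joint flip of neighboring ψ angles, which may hardly occur at 440 K. Both runs share that obstacle, so a good design can look bad, and a poor one started in its target shape can look good.

Start by testing the doubtful folds.

1. Find the φ, ψ and ω angles that differ from the target or rival clusters, and plot them against time. You need crossings both ways.
2. Extend the ladder upward until crossings repeat, leaving the energy model alone. If the fold loses ground at 300 K, it was probably trapped.
3. Try another sampler and, separately, Amber14SB with Amber96 ψ terms. Accept a fold as the model's real preference only if it dominates despite reversible crossings.

Next, predict each structure from several protocols. This matters most for your order, because their errors tend to scatter while the native fold keeps returning.

4. Use generalized Born solvent with both Amber96 and Amber14SB. For each, run eight-replica exchange at 1 μs per replica and 10 μs of simulated tempering over 300–500 K.
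5. Cut the opening 10% and collect the frames at 300 K.
6. Score each RMSD histogram P against the average Q, within and across protocols: JSD = ½KL(P‖M) + ½KL(Q‖M), with M = (P+Q)/2 and KL the relative entropy. Under 0.05 counts as agreement. Look for protocol-specific basins on maps of −kT ln(density) against RMSD and radius of gyration.
7. Join equally many frames from each protocol and superimpose the backbones. Apply HDBSCAN to the coordinate principal components that explain 80% of the variance, and take the biggest cluster's centroid.

Favor designs whose centroid matches the target and whose cluster draws on several protocols. Expect errors of roughly 1 Å and occasional failures, so ignore small differences. Pooled cluster sizes do not measure stability. Detailed evidence for the trap is thin, and none of this is validated for bound peptides, so check your three by NMR and a binding assay.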